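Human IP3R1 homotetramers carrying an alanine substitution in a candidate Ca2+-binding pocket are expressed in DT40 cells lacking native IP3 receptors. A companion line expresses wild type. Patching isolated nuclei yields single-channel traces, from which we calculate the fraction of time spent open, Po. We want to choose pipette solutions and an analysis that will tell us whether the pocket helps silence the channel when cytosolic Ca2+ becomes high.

Begin with what sets Po. Ca2+ activates the channel at low concentrations and inhibits it at high ones, producing a bell-shaped curve. Information about an inhibitory pocket therefore lies on the downslope.

That curve also depends on free ATP, rather than Mg-ATP. Approximating ATP's fractional effect as [ATP]/([ATP] + 150 µM) gives 0.97 for a Mg-free 5 mM solution and 0.40 for 100 µM. The obvious recipe for strong activity thus imposes saturation, far above cytosolic free ATP. There, a defective mutant can shut as wild type does, and altering IP3 does not separate them. High ATP might expose another inhibitory site, but that idea is untested.

The procedure follows from this.

1. To avoid saturation, make the main comparison in 100 µM Na-ATP and 1 µM IP3 without Mg2+. Expect little loss of peak Po.
2. Because less ATP shifts the bell rightward, use 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Extend this if necessary, and place most replicates on the wild-type downslope.
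3. To isolate ATP's contribution, repeat at 5 mM. Then verify any difference at 10 µM IP3.
4. Since ATP binds Ca2+ but buffers weakly at 100 µM, include a suitable chelator, and calculate and measure free Ca2+ for both recipes.
5. Since two processes shape the bell, fit each side separately with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). A1 and A2 are the asymptotes, K is the midpoint and p is the slope. An elevated downslope with an unchanged upslope indicates selectively weaker inhibition.
6. To exclude constitutive opening, confirm silence without IP3.
7. Examine expression-matched intact cells for heightened agonist sensitivity, spontaneous puffs and slower puff decay. If only the cells differ, revisit the pipette solution.

The supporting evidence is thin and concerns one type 1 site. For another subtype, measure its ATP EC50 and work near that value.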